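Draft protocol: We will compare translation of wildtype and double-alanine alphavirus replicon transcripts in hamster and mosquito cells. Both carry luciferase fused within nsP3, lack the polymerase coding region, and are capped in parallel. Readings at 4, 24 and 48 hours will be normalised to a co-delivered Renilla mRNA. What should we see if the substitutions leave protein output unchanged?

Comments: Uneven transfection is the obvious concern, and the Renilla control handles it.

Following a mutant RNA for two days does recall a less obvious one. When a disadvantaged type reproduces, rare fitter copies can replace it. Active replicons can thus turn wildtype in one host, falsely suggesting that the residues are unnecessary there.

That requires copying, both to generate revertants and to enrich them. These transcripts encode no polymerase, so the light comes from the RNA you delivered. Expect matching curves within each line, with early signal that fades as RNA and protein decay. Proceed as drafted:

1. Transfect equal amounts of each transcript.
2. Read both luciferases at the planned times.
3. Report mutant output relative to wildtype within each line.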